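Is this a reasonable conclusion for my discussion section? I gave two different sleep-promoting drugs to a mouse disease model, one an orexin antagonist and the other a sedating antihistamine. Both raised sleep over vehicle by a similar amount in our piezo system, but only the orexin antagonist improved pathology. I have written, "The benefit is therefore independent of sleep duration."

Your comparator is a sedating antihistamine, which can leave mice awake yet still and breathing evenly. Piezo systems can read that as sleep, inflating one arm's gain even after vehicle subtraction. How much is poorly established, so run EEG/EMG under all three treatments at your doses and dosing time. The drugs match only if confidence intervals exclude total and NREM differences that are sizeable beside the gain. For now, write, "Pathology differed despite similar piezo estimates; sleep duration, sleep architecture and sleep-independent actions remain possible explanations."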